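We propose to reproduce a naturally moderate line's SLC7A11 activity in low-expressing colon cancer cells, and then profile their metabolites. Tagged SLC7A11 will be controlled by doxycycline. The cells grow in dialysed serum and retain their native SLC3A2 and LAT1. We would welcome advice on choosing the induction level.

This proposal increases one protein while leaving its shared partner unchanged, which can leave part of the increase unused. Similarly, surplus oxygenase added to a lysate can lower activity, probably by dividing scarce partner proteins among unfinished complexes. Here SLC7A11 must share SLC3A2 with LAT1 to reach the surface, so a dose chosen by blot risks understating the metabolic changes.

Engineered SLC7A11 tends to import less cystine per unit of protein than endogenous SLC7A11, probably owing to this sharing. Please specify a doxycycline series that goes clearly beyond the reference band. Measure linear-range [14C]cystine uptake per cell in unstressed induced, parental and reference cells, with an erastin control. Adopt the dose that matches the reference's uptake, and expect a stronger band there.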